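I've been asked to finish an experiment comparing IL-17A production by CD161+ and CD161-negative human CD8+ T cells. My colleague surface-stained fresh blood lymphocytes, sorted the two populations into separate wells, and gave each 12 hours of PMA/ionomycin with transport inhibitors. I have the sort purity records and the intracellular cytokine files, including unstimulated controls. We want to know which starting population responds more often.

Would CD161 have been hidden when it was measured? That happens when surface staining follows PMA/ionomycin, which apparently internalizes it, and the remedy is adding DX12 after permeabilization. Here the cells were stained and sorted while resting. Their wells record their starting identity, whatever happened to the receptor afterward, so I need no further CD161 stain.

I'll confirm sort purity and set the cytokine gate using the unstimulated controls. Then I'll divide IL-17A+ cells by all live CD8+ T cells in each well and compare the two populations within each donor.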